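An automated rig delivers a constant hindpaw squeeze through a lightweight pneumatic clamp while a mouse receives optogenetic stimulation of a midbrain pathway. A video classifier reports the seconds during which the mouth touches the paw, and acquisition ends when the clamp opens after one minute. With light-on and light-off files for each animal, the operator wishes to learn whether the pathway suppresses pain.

The classifier recognizes only mouth contact, so a violently shaking paw scores the same as a resting one. Because shaking can displace licking as responses intensify, stimulation that worsens pain could appear protective. Annotate shaking duration in the existing files and make it a main outcome alongside licking. In new sessions, record for about five minutes after the clamp opens. Increased shaking with persistent licking afterward signals enhancement, whereas suppression requires less responding, no substitute behavior and intact movement. Competition between the behaviors remains unproven, so compare their timelines within each mouse.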